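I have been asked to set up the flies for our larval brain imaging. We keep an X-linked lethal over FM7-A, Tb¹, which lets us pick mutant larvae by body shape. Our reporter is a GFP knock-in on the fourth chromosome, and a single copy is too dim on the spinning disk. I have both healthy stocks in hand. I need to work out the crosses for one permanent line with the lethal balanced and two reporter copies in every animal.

Most people would intercross and select reporter homozygotes, but that would leave me without fathers. FM7-A is an X;4 translocation, with its essential X tip and rDNA on an unmarked fourth chromosome, Ts(4). My balancer males would be Ts(1)/Y; Ts(4)/GFP, where Ts(1) is the Tubby piece. A second reporter copy displaces Ts(4) and kills them, while their brothers die of the lethal. I cannot trust Mendelian ratios along the way, either. I will rebalance over a fluorescent FM7c first, and then make the reporter homozygous, which also clears out Ts(4).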